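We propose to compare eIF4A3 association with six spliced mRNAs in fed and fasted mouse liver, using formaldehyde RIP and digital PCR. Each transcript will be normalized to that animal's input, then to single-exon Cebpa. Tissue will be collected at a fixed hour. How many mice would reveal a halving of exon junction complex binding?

Fasting changes RNA abundance, but your individual inputs allow for that. My concern is that the power calculation presumes a reference untouched by the process under study. When a yardstick shares the response, the difference shrinks. In worms, for instance, the unmetabolised control sugar L-glucose can mimic ordinary glucose and mask its effect.

Should fasting halve binding to Cebpa as well as the targets, no number of mice would reveal it.

Single-exon RNAs cannot be presumed unbound, because in human cells they collectively crosslink to eIF4A3 and Casc3 above control. Evidence across labs is mixed, and for liver this is only a suspicion. Pilot input, specific IP and matched IgG IP from each lysate, defining background separately for every amplicon. Calculate animal numbers from the spread of log specific-to-IgG ratios. Keep Cebpa as a test transcript unless it lies near IgG and is unchanged by eIF4A3 depletion, perhaps tested in hepatocytes.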